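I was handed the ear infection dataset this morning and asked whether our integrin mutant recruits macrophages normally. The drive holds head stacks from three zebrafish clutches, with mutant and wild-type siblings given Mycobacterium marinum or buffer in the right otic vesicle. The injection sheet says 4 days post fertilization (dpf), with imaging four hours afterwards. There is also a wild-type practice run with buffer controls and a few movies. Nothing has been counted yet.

My first instinct is to circle each vesicle and count what it holds, which would be fine at 3 dpf. These fish are a day older, though, so I expect fewer macrophages to get in and many to gather just outside. If even the wild types have few inside, I could call a defective mutant normal. I need the tissue around the ear in my count.

First I'll check that the stacks cover it. If they don't, I'll ask for a repeat with wider images or 3 dpf injections. I'll also watch the movies to see where cells stop, since the age effect has only been described qualitatively.

The practice run can supply my band width. I'll graph density by distance from the wall and take the point where infected larvae match buffer controls, committing to it before opening the mutant files.

My spreadsheet needs columns for inside, band and total. For each genotype, I'll take the average infected total minus the average buffer total. Before reporting, I'll see whether a slightly thinner or thicker band changes the conclusion.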